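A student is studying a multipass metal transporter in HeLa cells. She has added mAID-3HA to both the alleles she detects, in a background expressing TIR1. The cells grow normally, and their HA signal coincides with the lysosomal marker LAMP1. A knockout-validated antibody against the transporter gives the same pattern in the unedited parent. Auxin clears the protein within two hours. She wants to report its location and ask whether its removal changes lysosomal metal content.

She can report the transporter as lysosomal and carry out the depletion with the line she has.

Caution is needed when a degron fusion supplies the only evidence of where a membrane protein lives. Such a fusion may linger in the endoplasmic reticulum or Golgi while enough reaches its destination to sustain growth. In that circumstance, location should come from a separate knock-in bearing only a small epitope. Here, however, a validated antibody has located the native protein in unedited cells, and the fusion matches it. Another knock-in would answer a question that is already settled.

She should present the antibody and HA images together, each with its LAMP1 co-stain. For the functional experiment, she should split both the edited and the parental cultures between auxin and vehicle, confirm protein loss by blotting, and measure lysosomal metal in all four groups. The vehicle-treated edited cells reveal any baseline effect of the fusion, and the treated parent reveals effects of auxin itself. Rescue with a degron-free copy then ties any change to the transporter.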